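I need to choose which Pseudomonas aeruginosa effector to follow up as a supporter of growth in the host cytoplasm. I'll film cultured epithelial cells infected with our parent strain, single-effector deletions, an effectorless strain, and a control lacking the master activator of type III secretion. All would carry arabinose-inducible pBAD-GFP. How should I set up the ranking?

Relabel before ranking. In strain PAO1, arabinose with pBAD-GFP depresses effector secretion in broth, and fewer bacteria show cytoplasmic spread in corneal cells than with a type III secretion promoter driving GFP. Chances are that this shrinks the gap between parent and vacuole-bound control, which is the scale for your ranking.

As a precaution in your system, put that promoter reporter in the parent and every effector mutant, including the effectorless one. The activator mutant cannot light it and can retain pBAD-GFP. Rank the deletions among bacteria expressing the secretion system, since the others stay dark.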